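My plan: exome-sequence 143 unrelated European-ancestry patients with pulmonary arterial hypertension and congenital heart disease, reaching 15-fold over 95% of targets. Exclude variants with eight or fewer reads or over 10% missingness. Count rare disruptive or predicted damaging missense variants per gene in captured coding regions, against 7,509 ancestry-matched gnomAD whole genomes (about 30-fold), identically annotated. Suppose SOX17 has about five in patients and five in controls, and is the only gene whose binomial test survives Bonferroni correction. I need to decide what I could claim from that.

If this hit later proved false, I'd look first for something local to SOX17 that exome-wide checks would miss. The gene is GC-rich, so poor control coverage could hide carriers. Your counts give roughly 50-fold enrichment and a conditional binomial P near 5 × 10⁻⁷, against a threshold around 3 × 10⁻⁶. Losing significance would take about nine control carriers, meaning gnomAD had missed nearly half, and erasing the enrichment would take about 260. That is unlikely with 30-fold genomes, which generally handle GC-rich exons better than capture does. Any dropout is more likely to cost you patient variants, and gnomAD's coverage track will quickly confirm this.

The other route is a false patient call, since four carriers would no longer pass correction. Your depth filters make that fairly unlikely, but the margin justifies inspecting the reads and Sanger-confirming all five.

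You could claim that rare, predicted deleterious SOX17 variants are associated with pulmonary arterial hypertension with congenital heart disease at exome-wide significance, occurring in about 3.5% of your patients. That makes SOX17 a strong candidate risk gene awaiting replication. The fold estimate is imprecise and probably high, and the comparison doesn't establish each variant's pathogenicity or separate the vascular from the cardiac risk.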